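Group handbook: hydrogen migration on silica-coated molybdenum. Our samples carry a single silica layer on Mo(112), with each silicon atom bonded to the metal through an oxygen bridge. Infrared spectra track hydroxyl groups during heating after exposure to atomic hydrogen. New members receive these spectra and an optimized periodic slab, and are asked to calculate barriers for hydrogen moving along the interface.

1. Check the attachment. A weakly bound film of unknown lateral position needs both fully relaxed and laterally pinned pathways, because sliding can change barriers. Here the oxygen bridges establish the position, so one series suffices.
2. Relax the film, hydrogen and upper molybdenum layers together, since the bonds permit local distortion while anchoring the sheet.
3. Run a nudged elastic band for each hop, because endpoints alone give no barrier.
4. Convert the free energy barriers into rate constants as usual, so that you can compare them with the spectra.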